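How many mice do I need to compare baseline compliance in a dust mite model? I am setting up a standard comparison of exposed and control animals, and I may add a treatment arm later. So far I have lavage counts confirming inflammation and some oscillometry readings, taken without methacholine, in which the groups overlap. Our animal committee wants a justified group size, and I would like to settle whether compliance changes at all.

Your group size depends mostly on the maneuver. Oscillometry shows a deficit of about 3%, so 80% power takes well over a hundred mice per group. Partial pressure–volume loops show about 6% and take dozens. A full-range loop from degassed lungs shows about 35% and takes around four. Both loops reach the same peak pressure, so the advantage probably comes from starting every lung at the same air volume.

Make the full-range value your main outcome, and obtain it as follows.

1. Schedule measurements one to three days after the final exposure. At ten days, expect half the deficit and a need for about a dozen mice per group.
2. Get oscillometry and partial loops out of the way, since what follows is terminal.
3. Keep the mouse deeply anesthetized, ventilate on pure oxygen for about five minutes, and block the airway for about five while the gas is absorbed. Check these times against your instrument's settings.
4. Inflate gradually to 40 cmH₂O. The air delivered is total lung capacity (TLC).
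5. Deflate to −10 cmH₂O. What stays behind is residual volume, and subtracting it from TLC gives vital capacity.
6. Compute C = ΔV/ΔP where deflation is linear, around 3–7 cmH₂O, with one window for all mice. Also report deflation volume at 10 cmH₂O as a percentage of TLC.
7. Rule out leaks and leftover gas. Exposed mice should have roughly 25% lower TLC, with C falling as eosinophils rise.

For the treatment arm, use n ≈ 16[SD/(fΔ)]² per group, where SD and Δ are your pilot's standard deviation and deficit, and f is the fraction you expect to reverse. Do run that pilot, because the evidence is limited to untreated female BALB/c mice from a single laboratory.

For now, say only that oscillometry detected no difference. Even a tight confidence interval there leaves room for a large full-range deficit. If C does prove lower, avoid claiming remodeling, since fluid in the airspaces could also explain it.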